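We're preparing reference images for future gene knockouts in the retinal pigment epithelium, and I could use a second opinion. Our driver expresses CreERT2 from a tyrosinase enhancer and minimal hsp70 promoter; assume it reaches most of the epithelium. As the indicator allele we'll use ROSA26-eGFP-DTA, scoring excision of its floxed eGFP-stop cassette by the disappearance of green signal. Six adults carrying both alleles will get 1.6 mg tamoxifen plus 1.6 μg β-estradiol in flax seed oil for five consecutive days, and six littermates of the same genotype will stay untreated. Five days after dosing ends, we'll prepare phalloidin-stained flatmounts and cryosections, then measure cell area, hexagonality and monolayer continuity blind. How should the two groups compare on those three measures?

The groups should differ markedly, because the treated epithelium will be ablated wherever it recombines. Expect larger and much more variable surviving cells, reduced hexagonality, and a monolayer that is thinned or disrupted in places. Untreated littermates should keep a regular, continuous sheet, provided the driver has little leak.

The reason is that ROSA26-eGFP-DTA is a cell-killing allele. Removing the eGFP-stop cassette switches on diphtheria toxin A, which halts protein synthesis and kills the expressing cell within days. Your harvest falls about ten days after the first dose, so with most of the epithelium targeted, extensive loss should be under way. Adult pigment epithelium divides little, and survivors mainly repair it by spreading. They may preserve more continuity than you would expect, so the extent of open gaps is less predictable than the changes in size and shape. Loss of green will mark dying or missing cells.

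Cre itself can injure this tissue, but any effect of a brief CreERT2 pulse should be small beside the toxin's, and these two groups cannot separate them.

For knockout reference images, replace the DTA allele with a benign reporter such as Rosa26-tdTomato or mTmG. Compare dosed Cre-positive mice with dosed Cre-negative and untreated littermates, at the same intervals you plan for the knockouts. That will reveal any Cre or dosing effect and give you the baseline you need.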